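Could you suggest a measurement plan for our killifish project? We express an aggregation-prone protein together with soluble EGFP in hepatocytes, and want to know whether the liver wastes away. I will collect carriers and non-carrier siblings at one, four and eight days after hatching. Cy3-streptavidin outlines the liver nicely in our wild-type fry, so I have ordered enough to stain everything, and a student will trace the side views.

Plan on photographing EGFP as well as Cy3. Streptavidin binds the hepatocytes' own biotin, and cells burdened by your protein might lose that signal while remaining in place. Your student would then record wasting in carriers alone, however carefully the outlines were drawn. The precedent comes from one zebrafish model, so look in your own fry for green tissue lacking red, with siblings stained alongside as a technical control.

First, make sure EGFP survives fixation and methanol, and leave out peroxide bleaching. Use anti-GFP staining if it fades.

Next, find an age when carrier livers show both signals, and outline each liver separately in each channel. Calculate d = ln(EGFP area / Cy3 area). The confidence interval for exp(mean d) should stay much closer to one than the size change you care about, and d should be unrelated to size.

If that holds, measure carriers in green and siblings in red at all three ages, state this in your report, and verify some eight-day livers anatomically. Otherwise, measure histological sections in both groups.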